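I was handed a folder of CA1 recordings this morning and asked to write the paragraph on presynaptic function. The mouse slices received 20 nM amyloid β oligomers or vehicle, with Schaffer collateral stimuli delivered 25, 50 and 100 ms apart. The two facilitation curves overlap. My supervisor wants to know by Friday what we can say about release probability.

These curves come from glutamate acting on AMPA receptors, so they mix release with receptor behavior. I can't exclude altered release, which can climb at low doses and drop at higher ones. My priority is requesting FM1-43 or pHluorin imaging, which sidesteps the receptors.

Could receptors desensitized at rest be hiding an increase? That idea is unreplicated, and even desensitization's usual effect on the ratio is contested, so I'll check here. As secondary evidence, I'll record both groups in 100 µM cyclothiazide, with time-matched slices lacking it to reveal its own effect.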